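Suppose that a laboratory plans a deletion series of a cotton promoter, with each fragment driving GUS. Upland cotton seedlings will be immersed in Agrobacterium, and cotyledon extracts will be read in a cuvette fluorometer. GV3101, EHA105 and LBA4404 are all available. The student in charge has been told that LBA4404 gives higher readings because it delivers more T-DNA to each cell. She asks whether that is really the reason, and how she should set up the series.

Greater delivery is only a possibility, as the cause is unknown. LBA4404 gives roughly four times the activity of EHA105 and ten times that of GV3101, but that ranking depends on a single promoter, GhGPX1, which might itself respond to infection. LBA4404 also induces the wound marker GhWRKY40 most strongly, so choosing by brightness alone overlooks stress.

She should begin with EHA105 plus 0.01% Tween 20, which lifts signal without further marker induction, whereas Silwet L-77 lifts both. If her fragments are too faint to measure and stress would not confound the series, she should then try LBA4404.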